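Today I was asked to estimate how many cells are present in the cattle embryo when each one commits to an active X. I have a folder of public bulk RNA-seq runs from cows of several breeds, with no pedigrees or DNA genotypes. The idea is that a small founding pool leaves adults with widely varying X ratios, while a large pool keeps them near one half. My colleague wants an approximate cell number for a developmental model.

The natural first move is to fit every cow's X ratio and solve variance = 0.25/N. However, some public samples are imbalanced on autosomes as well, even after bias filtering, and their X fits can look excellent. Mixed material is a plausible but unproven cause. Keeping them would inflate my variance and make N too small, so each cow needs her own control.

First, I will correct mapping bias, call heterozygous SNPs, require ten reads for each allele and retain each gene's deepest SNP. Sites whose mean reference fraction across cows falls outside 0.40–0.60 will go.

Next, I will remove pseudoautosomal and escape regions by flagging megabase bins averaging under about 0.65 in cows provisionally at 0.70 or higher. If few cows are skewed, I will lower both cutoffs.

I will then fold each reference fraction as x = max(r, 1 − r). Given at least ten SNPs, I will fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, holding μ between 0.5 and 1.

The decisive step is repeating the calling, filtering and fitting, with unchanged thresholds, on the two autosomes most like the X in size. Any cow reaching 0.60 on either is out. That cutoff is empirical, so I must confirm that my typical samples lie at 0.50–0.60. I will plot the autosomes against each other and against the X. Three high values point to a global effect, while one high autosome suggests other allelic effects that could reach the X too.

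Only for the survivors will I treat μ as a cell fraction and calculate N ≈ 0.25 / mean[(μ − 0.5)²].

I will present N as rough. Ratios below 0.60 are hard to tell from balance, and X-specific artifacts can pass the screen. Highly inbred animals are unsuitable, and without DNA I will miss nearly complete skew, because those sites look homozygous.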